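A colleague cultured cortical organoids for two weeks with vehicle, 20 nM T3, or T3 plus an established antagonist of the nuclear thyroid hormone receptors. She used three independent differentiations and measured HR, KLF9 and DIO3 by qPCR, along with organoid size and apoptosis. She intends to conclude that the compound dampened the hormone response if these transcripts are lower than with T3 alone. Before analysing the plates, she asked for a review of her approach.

Her approach is sound. Expecting lower expression does cause trouble when the question is whether a compound blocks T3 transport or breakdown in brain organoids. Over two to three weeks with T3, the MCT8 inhibitor silychristin or the deiodinase inhibitor iopanoic acid can push these transcripts above the level reached with T3 alone. Such compounds have to be judged by how much T3 disappears from the medium.

Her compound, however, acts on the receptors, and her claim concerns the transcription they control. Target gene expression measures that directly, so she can proceed with ordinary qPCR analysis.

She should confirm that her reference genes are stable, subtract their mean Ct from each target Ct, and check that T3 induced the targets relative to vehicle. Within each differentiation, she should then subtract the T3-only ΔCt from the antagonist ΔCt and report fold change as 2^(−ΔΔCt). Statistics belong on the ΔCt scale, with differentiations as replicates. A consistent decrease in healthy organoids would support her conclusion.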